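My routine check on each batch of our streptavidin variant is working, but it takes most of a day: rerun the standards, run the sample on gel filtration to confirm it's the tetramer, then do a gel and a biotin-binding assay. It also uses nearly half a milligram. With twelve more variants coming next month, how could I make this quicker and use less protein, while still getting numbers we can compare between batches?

I'd replace the routine column run with a heated versus unheated gel, and measure binding by biotin-4-fluorescein titration in a plate. All twelve variants should then fit into half a day, using under 50 µg each.

1. Spin each sample and measure A280 on a microvolume instrument, using that variant's own extinction coefficient. This matters particularly if you are mutating tryptophans.
2. Run 2–3 µg each of boiled and unheated protein on SDS-PAGE, keeping the tank cool. Streptavidin normally stays tetrameric in SDS unless heated, so the unheated lane gives percentage tetramer by densitometry and the boiled lane gives purity.
3. Titrate about 40 nM subunits with twelve concentrations of biotin-4-fluorescein from 0 to 100 nM, in duplicate, in a black plate. Use PBS with 0.1 mg/mL biotin-free BSA, incubate for 30 minutes, and read at about 490 nm excitation and 525 nm emission. Binding quenches the dye, so the breakpoint gives the concentration of sites.
4. Include a single-use frozen aliquot of one good batch on every gel and plate. Record purity, percentage tetramer and sites per tetramer, both raw and relative to this reference.

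Before switching, test two or three batches you have already characterised, and repeat the reference on three days to set acceptance limits. Aliquot one dye stock for the whole campaign, because any error in its concentration goes straight into your site count.

Mutations can mislead both shortcuts. A weakened tetramer may fall apart in SDS despite being intact in solution, and the gel can miss aggregates. I'd therefore run gel filtration once per new variant, and afterwards only for odd batches. A Superdex 200 Increase 5/150 needs about 10–20 µg and 15 minutes, and your reference can replace the full standards on routine runs.

Weak binders give a rounded titration, so repeat those at tenfold higher concentrations or fit a binding curve. If variants are meant to differ in affinity, measure off-rates separately, since counting sites won't distinguish tight binders.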